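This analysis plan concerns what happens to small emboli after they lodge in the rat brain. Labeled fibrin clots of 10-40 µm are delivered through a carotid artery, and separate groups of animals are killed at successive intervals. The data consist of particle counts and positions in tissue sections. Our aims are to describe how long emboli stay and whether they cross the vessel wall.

Sampling over days, as in mice, may leave no fibrin to score anywhere in the sections, since rats can clear such clots within 24 hours. That expectation rests on little evidence, so a pilot will cover the moment after injection and hours 1, 3, 6 and 24. The main collection will fall before clots become scarce. A small, fixed number of non-degradable microspheres in a second color will accompany the clots to distinguish clearance from failed injection. Wall crossing over days will be assessed with microspheres, without extending their results to fibrin.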